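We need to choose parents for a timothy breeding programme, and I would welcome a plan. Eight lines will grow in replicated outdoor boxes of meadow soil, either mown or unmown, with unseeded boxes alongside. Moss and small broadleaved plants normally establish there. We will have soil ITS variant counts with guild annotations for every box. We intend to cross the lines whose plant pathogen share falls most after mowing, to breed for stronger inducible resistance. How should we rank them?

Before ranking anything, find out whether the mowing effect survives removal of the dominant responding taxon. A fall in pathogen share can come mostly from one fungus, and the annotation says only that its genus typically attacks some plant. You could end up selecting timothy on the behaviour of a moss fungus. The pattern is established for sweet vernal grass in one soil, so check it in your boxes as follows.

1. List the guild's most abundant variants and identify the responders. Negative binomial models for individual genera, with false discovery rate correction, are a workable choice.

2. Fit pathogen share against line, mowing and their interaction. Subtract the dominant responder's reads from the guild and fit it again. Do the same for diversity if you report it. Present both versions, comparing each line's effect size as well as P values. Losing significance does not show that an effect is gone.

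3. Check the leading taxa's identifications and read their host records beyond the database entry. Separate plausible timothy pathogens, including generalists, from specialists on other plants. Never reject a fungus merely because it dominates.

4. Record the mosses and other plants in seeded and unseeded boxes. A fungus undetected in unseeded boxes need not live on timothy, because shade, moisture and companions can differ as well.

5. Where the host is in doubt, the first thing to try is examining timothy and companion tissues separately for infection. Detecting DNA is not enough to show disease.

If the declines persist among plausible timothy pathogens, shortlist lines on those declines and test them for inducible resistance, which is still only a possible explanation. If the declines fade without one taxon, report them as mostly its response. Should it be a known timothy pathogen, shortlist lines for resistance tests against that fungus. Should its host be uncertain or reportedly another plant, postpone choosing parents on this measure until you have looked for infection.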